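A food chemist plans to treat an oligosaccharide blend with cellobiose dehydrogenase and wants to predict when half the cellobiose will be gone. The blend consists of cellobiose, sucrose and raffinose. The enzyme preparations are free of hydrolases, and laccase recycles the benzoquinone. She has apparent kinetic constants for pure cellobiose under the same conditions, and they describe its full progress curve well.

Start with how substrates share an enzyme. Under simple competition, sugar A is consumed at the rate

vA = VA([A]/KA)/(1 + [A]/KA + [B]/KB),

where V is the limiting rate and K is the Michaelis constant. Dividing by the corresponding expression for B cancels the denominator. Integration then gives

ln(1 − fA)/ln(1 − fB) = (VA/KA)/(VB/KB),

where f is fractional conversion. When several reducing oligosaccharides compete, separately measured constants can understate the preference for longer chains, so the left side must be measured in the mixture.

Here, however, sucrose and raffinose have no reducing end for the enzyme to oxidize, and no hydrolase is present to release one. Cellobiose is the only substrate. The B term drops out, leaving the ordinary Michaelis–Menten equation, which integrates to

t = ([A]₀f − KA ln(1 − f))/VA.

Setting f to 0.5 gives t = (0.5[A]₀ + 0.693KA)/VA. The chemist can insert her starting concentration and existing constants, using VA for her enzyme dose, and schedule the reaction without measuring selectivity.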